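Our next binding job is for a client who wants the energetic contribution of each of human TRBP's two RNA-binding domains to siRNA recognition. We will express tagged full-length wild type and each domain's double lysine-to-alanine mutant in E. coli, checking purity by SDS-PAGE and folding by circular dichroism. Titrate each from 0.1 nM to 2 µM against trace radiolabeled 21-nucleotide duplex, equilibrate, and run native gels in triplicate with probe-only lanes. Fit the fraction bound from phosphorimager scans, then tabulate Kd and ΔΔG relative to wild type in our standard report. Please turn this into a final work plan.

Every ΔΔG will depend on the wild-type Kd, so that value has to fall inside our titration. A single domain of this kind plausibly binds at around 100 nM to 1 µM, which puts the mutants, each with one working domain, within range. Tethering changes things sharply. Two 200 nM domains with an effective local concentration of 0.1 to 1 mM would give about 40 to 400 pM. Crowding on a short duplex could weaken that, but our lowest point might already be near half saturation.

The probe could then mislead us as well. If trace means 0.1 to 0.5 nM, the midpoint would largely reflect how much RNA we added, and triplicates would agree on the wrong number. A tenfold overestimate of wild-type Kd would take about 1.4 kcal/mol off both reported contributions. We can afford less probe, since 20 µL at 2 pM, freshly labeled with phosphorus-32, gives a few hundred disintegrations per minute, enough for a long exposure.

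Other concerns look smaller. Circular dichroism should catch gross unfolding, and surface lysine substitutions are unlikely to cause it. One larger question remains, however, which is what each shifted band contains. A folded mutant could still assemble differently, and subtracting binding energies for complexes of different composition would not isolate a domain. First principles stop at that suspicion. Limited experimental evidence on TRBP indicates that disabling either domain can produce complexes larger than wild type's, which grow as protein rises while still appearing as one band.

We will purify and check all three proteins as planned, use about 2 pM probe, and extend the wild-type series into the low picomolar range, fitting for depletion. After equilibration, the variants will run side by side in triplicate with probe-only lanes. We will also run gel filtration on each complex at three concentrations across its binding transition, alongside free RNA and free protein. A peak that moves toward higher mass would suggest multimers. In that case, or if stoichiometries otherwise differ, we will report only apparent Kd values and sizes, reserving ΔΔG for complexes that match.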